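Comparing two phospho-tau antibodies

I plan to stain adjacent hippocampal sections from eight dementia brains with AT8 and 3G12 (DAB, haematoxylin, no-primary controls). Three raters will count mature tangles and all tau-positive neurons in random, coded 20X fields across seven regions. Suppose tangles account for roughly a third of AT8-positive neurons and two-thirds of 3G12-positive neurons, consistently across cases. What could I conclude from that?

My first thought is that sorting neurons into pretangles and mature tangles comes from Alzheimer's pathology, and relies on recognisable fibrillar inclusions. Other dementias can produce Pick bodies or mostly diffuse tau, which fit that scheme poorly. Here, though, each brain is its own comparison, tangles are evidently present, and the difference holds across cases, so diagnostic mix is unlikely to explain it.

I also wonder whether 3G12 is simply the weaker stain, picking out only the densest deposits. If both antibodies detect the same tangles, then for every 100 tangles AT8 labels about 200 other neurons and 3G12 about 50. That fourfold gap is too large for modest threshold differences, although a substantially weaker stain could produce it. It would affect the explanation more than the observed preference, and absolute tangle counts and a titration would help distinguish the two.

I would conclude that, under these conditions, 3G12 is more selective for mature tangles, while AT8 labels a broader population including more presumed pretangles. That is consistent with the 3G12 epitope accumulating later in tangle development. The proportions alone don't show that 3G12 detects more tangles, or that its phosphorylation site drives maturation.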